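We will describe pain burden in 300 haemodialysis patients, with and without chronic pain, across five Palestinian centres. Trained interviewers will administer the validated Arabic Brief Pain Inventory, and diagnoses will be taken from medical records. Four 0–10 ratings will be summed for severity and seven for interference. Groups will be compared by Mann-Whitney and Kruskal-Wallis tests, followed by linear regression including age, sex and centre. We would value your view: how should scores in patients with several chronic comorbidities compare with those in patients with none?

Patients with several chronic comorbidities should score higher than those with none on both severity (0–40) and interference (0–70), although the distributions will overlap and the size of the gap cannot be predicted closely.

Common comorbidities in dialysis patients, including diabetes, vascular disease and arthritis, add neuropathic, ischaemic and musculoskeletal pain. They also reduce physical reserve, so the same pain disrupts walking, work and sleep more. Because the sample includes patients without chronic pain, the difference will reflect both how often pain occurs and how bad it is. Adjusting for age will probably shrink the association without removing it.

Summing would blur this comparison if the items within each scale disagreed substantially, but there is little reason to expect that here. The severity items rate the same pain at its worst, least, average and present levels, and the interference items tend to rise together as pain worsens. You are using a validated translation with trained interviewers, and pain-free patients will score near zero throughout. Even a moderate average correlation of 0.5 between items would give a Cronbach's alpha of about 0.80 for four items and 0.88 for seven. That would weaken correlations with patient characteristics by only about a tenth or less, too little to hide a meaningful association in 300 patients.

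The summed scores are suitable for the planned analysis, and higher values can be reported as greater pain burden associated with multimorbidity.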